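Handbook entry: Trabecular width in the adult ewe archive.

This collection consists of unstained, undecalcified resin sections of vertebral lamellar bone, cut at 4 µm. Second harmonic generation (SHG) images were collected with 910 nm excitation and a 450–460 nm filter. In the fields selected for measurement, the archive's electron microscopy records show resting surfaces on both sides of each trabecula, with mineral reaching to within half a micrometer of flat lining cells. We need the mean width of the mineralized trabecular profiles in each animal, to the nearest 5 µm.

Measure these widths directly from the SHG outlines.

That practice would be unsafe on forming surfaces. There, deep osteoid can produce a band about 8 µm wide that is brighter than mature bone, although it has few fibrils and little or no mineral. Excluding it requires registration to a mineral map of the same section. The selected fields, however, have resting surfaces with mineral almost touching the lining cells. There is no room for such a band, and the collagen and mineral edges agree well within the required precision.

1. Confirm the image scale against the microscope's calibration record. A scale error would carry through to every width.

2. Work within the selected fields. The description of the surfaces applies to those locations, and other parts of a vertebra may be forming bone.

3. Measure background in a clear area of marrow space and subtract it. Detector offset can otherwise shift the outline between sessions.

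4. Apply one threshold rule to all images, keeping both bright and dim lamellae in the mask. Their brightness varies with orientation, but all of them belong to the trabecula.

5. Fill osteocyte lacunae in the mask and reject folds or tears. Small holes would be mistaken for outer boundaries, while damage distorts the true ones.

6. Measure from edge to edge, perpendicular to the trabecular axis, at evenly spaced positions with a random start. This prevents the operator from favoring especially thick or tidy stretches.

7. Average the measurements within each ewe before comparing groups. The animal is the independent unit.

8. Report the values as two-dimensional profile widths at resting surfaces, because oblique cuts can exaggerate true thickness. Make no deduction for osteoid, since that would remove real mineralized bone from the measurement.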